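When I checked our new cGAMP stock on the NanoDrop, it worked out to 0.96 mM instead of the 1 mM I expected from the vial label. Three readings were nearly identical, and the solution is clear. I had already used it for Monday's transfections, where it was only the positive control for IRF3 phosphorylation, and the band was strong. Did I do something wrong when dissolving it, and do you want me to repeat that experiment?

No, nothing suggests you did anything wrong, and there's no need to repeat the experiment. A reading of 0.96 mM is only 4% below the label, well within the combined uncertainty of vial filling, pipetting and the NanoDrop itself. Nearly identical readings show that the measurement is repeatable, but they can all share a small offset.

Monday's positive control only had to show that the cells could phosphorylate IRF3 and that you could detect it. The strong band did that, and a 4% difference in dose wouldn't be visible on a blot.

Note the measured concentration in your notebook, keep the stock in small aliquots at -20°C, and carry on using it.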